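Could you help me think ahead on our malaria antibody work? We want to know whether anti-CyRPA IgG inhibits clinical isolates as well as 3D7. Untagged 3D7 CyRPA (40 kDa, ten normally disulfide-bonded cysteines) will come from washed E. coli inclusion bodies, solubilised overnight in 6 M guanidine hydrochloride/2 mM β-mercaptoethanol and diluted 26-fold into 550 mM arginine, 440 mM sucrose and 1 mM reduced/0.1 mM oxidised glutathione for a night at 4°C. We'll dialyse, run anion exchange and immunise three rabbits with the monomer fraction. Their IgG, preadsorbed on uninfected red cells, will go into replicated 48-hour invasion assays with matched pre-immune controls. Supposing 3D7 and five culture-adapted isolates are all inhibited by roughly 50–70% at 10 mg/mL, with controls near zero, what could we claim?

The first question is whether the refolded antigen resembles parasite CyRPA. Ten cysteines allow many incorrect pairings, and a monomer can still be misfolded. The conditions are reasonable, however: dilution leaves about 0.23 M guanidine and under 0.1 mM mercaptoethanol, arginine limits aggregation, and the glutathione pair permits disulfide exchange. Some incorrectly folded material may nevertheless survive purification.

To overturn the conclusion, misfolding would have to produce the observed inhibition, whereas its expected effect is to divert antibodies towards irrelevant epitopes and weaken activity. It would therefore have made a negative result hard to interpret. Inhibition of 50–70% is itself good evidence that enough native epitopes were present to raise antibodies that recognise the parasite's protein. The same IgG is also tested against every line, so imperfect folding is unlikely to create their similar sensitivity.

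Nonspecific inhibition deserves consideration at 10 mg/mL. It would have to account for most of the effect, yet matched pre-immune IgG is inactive and red-cell-reactive antibodies have been adsorbed. Antibodies to residual E. coli proteins would be absent from the pre-immune controls at comparable titres, but have no obvious means of blocking merozoite invasion so strongly. CyRPA is also highly conserved and essential for invasion, making broad inhibition biologically plausible.

The supported claim is that rabbit IgG raised against refolded 3D7 CyRPA inhibits invasion by five culture-adapted clinical isolates to a degree comparable to 3D7, roughly 50–70% at 10 mg/mL total IgG. This is evidence of strain-transcending activity across the panel tested. It does not establish identical potency, which would require titration curves, nor coverage of all field variants or protection in people. No additional proof of folding is needed for that claim, although the antigen preparation should not be described as uniformly native.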